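Dear Mira,

A skull window lets you revisit labelled cortex in a young pig months later. But the skull remodels and the brain tilts, so outer sites can slip under bone and seem to have lost expression. Whenever the portion on view changes, we risk reporting a change in the whole.

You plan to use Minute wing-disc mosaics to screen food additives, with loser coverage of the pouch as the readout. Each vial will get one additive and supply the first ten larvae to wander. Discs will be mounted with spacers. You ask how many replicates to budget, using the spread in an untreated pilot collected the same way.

Your ten larvae are the window, and the proportion of males is what moves within it. That will inflate the pilot's variance, and a female-rich vial could pass for a protective additive. Unlike the pig's drift, yours can go either way, so fix it at collection.

Minute cells occupy substantially less of the male pouch, although border apoptosis shows no detectable sex difference. Nobody knows why, but the gap persists with autosomal FLP and is absent in neutral clones. Sex the pilot larvae, choose one sex, and calculate replicates from its variance. Put untreated controls of that sex in every heat-shock batch, and budget separate border-death counts before calling any hit a change in competition.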